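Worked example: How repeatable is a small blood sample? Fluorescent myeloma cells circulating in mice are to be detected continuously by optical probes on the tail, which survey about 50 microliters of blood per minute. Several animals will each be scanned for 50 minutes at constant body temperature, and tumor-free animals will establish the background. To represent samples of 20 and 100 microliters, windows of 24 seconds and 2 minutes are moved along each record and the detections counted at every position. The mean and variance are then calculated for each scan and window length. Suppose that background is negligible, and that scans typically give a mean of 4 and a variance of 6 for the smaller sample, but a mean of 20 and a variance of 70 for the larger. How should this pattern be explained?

A steady stream of independent cells would give variances of 4 and 20. The observed excesses are 2 and 50, so a fivefold longer window produces a 25-fold larger excess.

Cells first enter the blood, singly or in groups. Brief independent clumps would give the same variance-to-mean ratio at both window lengths, whereas it rises from 1.5 to 3.5. A slowly varying rate instead adds variance proportional to the squared mean, and both results fit a variance equal to the mean plus 0.125 times its square.

Cells must then reach the tail and be detected. Random misses leave Poisson counts Poisson, occasional double counts behave like clumps, and background is negligible. Changing tail flow could mimic changing concentration, but it would need to vary by about 35 percent to explain everything. Constant body temperature makes that less likely, although local flow may contribute.

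Finally, each detection enters many overlapping windows. This correlates neighboring counts without altering any window's expected variance. Using the scan's own mean biases a Poisson variance downward by roughly the window's share of the record, about 1 and 4 percent here. That cannot create a 250 percent excess.

The pattern is best explained by Poisson sampling around an arrival rate that fluctuates or drifts, with a relative standard deviation of about 35 percent, over times longer than two minutes. Increasing the sample from 20 to 100 microliters therefore reduces the coefficient of variation only from 61 to 42 percent, rather than from 50 to 22. Samples spaced over time should average this variation better than one larger draw.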